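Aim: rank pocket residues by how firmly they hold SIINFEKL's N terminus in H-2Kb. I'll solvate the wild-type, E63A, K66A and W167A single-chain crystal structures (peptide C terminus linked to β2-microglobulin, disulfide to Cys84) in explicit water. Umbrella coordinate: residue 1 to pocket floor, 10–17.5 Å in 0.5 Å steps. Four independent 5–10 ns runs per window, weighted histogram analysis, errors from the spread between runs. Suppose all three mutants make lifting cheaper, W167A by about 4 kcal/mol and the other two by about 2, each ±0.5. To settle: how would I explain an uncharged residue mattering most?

First, is the gap real? W167A differs from the other mutants by about 2 kcal/mol, with a combined error of roughly 0.7. Windows of 5–10 ns can miss slow rearrangements, so the absolute values are approximate, but four independent runs and a shared protocol support a coarse ranking. E63A and K66A are tied.

The profile measures the cost of moving from the pocket into water, so what counts is how much better an interaction is than its replacement by solvent. Glu63 and Lys66 make polar contacts with the first residues of the peptide. Those contacts are strong in isolation, but when the peptide lifts, water hydrates both partners and repays much of the cost. A net contribution of about 2 kcal/mol each is reasonable.

Trp167 works differently. Its large, rigid indole ring forms the end wall of the A pocket and packs against residue 1. It also limits water access to the hydrogen bonds between the terminal amino group and the conserved tyrosines. Alanine removes the packing, opens an exit route and lets water compete for those bonds. Water counts and ring contacts across the windows would show how these effects develop during lifting.

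The likely explanation is that Trp167 matters most because it closes and shields the pocket, a job water cannot take over, whereas the charged residues supply contacts that water largely replaces.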